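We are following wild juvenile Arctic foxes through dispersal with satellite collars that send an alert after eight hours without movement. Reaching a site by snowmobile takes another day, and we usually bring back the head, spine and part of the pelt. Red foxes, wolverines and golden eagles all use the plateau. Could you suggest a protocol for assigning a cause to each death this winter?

Have the crew look inside the mouth before moving the head. Birds can eat the fatal wounds before your collar even sends its alert, but a fox that bit back may still hold feathers.

Note whether the jaws are shut, then search from teeth to throat. Photograph feathers in position, lift them with clean forceps and keep them dry, separate from any on the snow. Get them identified, because your foxes eat birds and ravens visit carcasses.

Swab wound edges for DNA, then skin the head and forequarters. Search the nape and shoulders for talon punctures with hemorrhage, even when the skull is whole. Paired holes with crushing suggest canines. Severed ribs need not mean a wolverine, since feeding eagles cut them too.

Score talon wounds that bled as eagle predation, eagle feathers in the mouth with no sign of another killer as probable, and feeding damage alone as undetermined. An empty mouth rules nothing out. Error rates are unknown, so compare your calls with tracks, and report totals with and without probable cases.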